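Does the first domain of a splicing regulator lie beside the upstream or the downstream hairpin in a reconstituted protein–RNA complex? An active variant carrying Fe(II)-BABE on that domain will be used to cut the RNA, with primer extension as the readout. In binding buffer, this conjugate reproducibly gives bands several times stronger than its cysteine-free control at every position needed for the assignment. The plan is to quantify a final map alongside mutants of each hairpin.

Iron tethered to a protein converts peroxide into short-lived radicals, which break nearby RNA. Reverse transcriptase stops at those breaks, but also at unrelated damage and stable structure. A normalized band therefore contains directed cleavage, S, plus background, B. A mock-conjugated, cysteine-free control estimates B, and dividing by it gives R = (S + B)/B = 1 + S/B.

When S is small relative to B, R approaches 1 and contacts become hard to call. That is when a parallel reaction in dilute nuclear extract with ATP and creatine phosphate is worth trying. PTB cuts FAS pre-mRNA specifically under those conditions and, on limited evidence, more clearly. Here, however, every necessary band is already reproducibly strong. Reducing B would leave the assignment unchanged, so the ordinary procedure applies.

1. Bring each RNA briefly to 95°C, add 20 mM HEPES-KOH at pH 7.4, 100 mM KCl and 2.5 mM MgCl₂, and snap cool.
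2. Combine 0.1 µM RNA with conjugate in 33 µL. Either 0.9 or 1.2 µM conjugate is a workable amount, but retain the concentration that already gives clear bands. Prepare a matching control for every RNA.
3. Allow 30–45 minutes at 30°C for binding, followed by 5–10 minutes of chilling.
4. Cleave on ice for 10 minutes with fresh 5 mM ascorbic acid and 0.025% H₂O₂.
5. Quench with an equal volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol, then isolate the RNA for primer extension.
6. Scale lanes by invariant bands and calculate R. Call values of at least 2 strong, and replicate any between 1.2 and 2.
7. Verify that mutating the implicated site lowers its cuts.

The resulting map shows proximity, which does not by itself demonstrate a role in regulation. Proceed with purified components, and assign the domain to the hairpin with strong, mutation-sensitive cuts.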